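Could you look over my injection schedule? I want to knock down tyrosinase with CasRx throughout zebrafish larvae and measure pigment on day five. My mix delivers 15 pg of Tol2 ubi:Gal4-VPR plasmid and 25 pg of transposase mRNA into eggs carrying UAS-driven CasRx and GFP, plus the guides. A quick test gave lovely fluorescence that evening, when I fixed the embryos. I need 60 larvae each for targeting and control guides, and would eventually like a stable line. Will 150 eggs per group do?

Change the driver before settling on a number. With that mix, expect essentially every embryo to die by day five, which your evening check could not reveal. Most embryos tolerate QF-VPR at the same dose. Its activation domain is identical, so the difference points to Gal4's DNA-binding domain.

1. Move to ubi:QF-VPR and put CasRx and GFP under QUAS, in both guide groups. If you must keep your UAS fish, test heat-shock or tissue-specific Gal4, or much lower doses. No safe ubiquitous dose is established, and driver mRNA suits only early readouts.

2. Pilot 1, 3, 7.5 and 15 pg, each with 25 pg of transposase mRNA and about 100 embryos drawn from three clutches. The direct evidence is from a single lab, so your threshold may differ. Without transposase, even Gal4-VPR can look harmless.

3. Run transposase alone and a frameshifted driver plus transposase alongside. If neither causes harm, the expressed protein explains the losses.

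4. Record normal, deformed and dead larvae daily through day five, along with GFP.

5. Divide 60 by the fraction of injected embryos that finish healthy and green. If that were 0.4, you would need 150 per group, or about 190 with a margin. If it is near zero, redesign, because extra injections would mostly select for larvae with little driver.

6. For the line, use a heat-shock or tissue-specific promoter even with QF-VPR. It is toxic at high doses, ubiquitous founders are hard to get, and those you recover may express too weakly for CasRx knockdown. Start with one-hour shocks at 37°C from day two, bearing in mind that some pigment will already have formed.

7. Confirm bright GFP and reduced tyrosinase transcript in survivors and their offspring. A healthy fish may simply have a driver that barely works.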